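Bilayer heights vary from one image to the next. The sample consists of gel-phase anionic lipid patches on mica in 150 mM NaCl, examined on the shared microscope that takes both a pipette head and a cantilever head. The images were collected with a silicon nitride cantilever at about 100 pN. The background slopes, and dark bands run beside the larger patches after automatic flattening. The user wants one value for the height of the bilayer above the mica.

The likely cause is the flattening. When a line fit includes raised patches, it pushes the neighbouring mica down and creates dark bands. The error depends on how much lipid each line crosses, so it varies between images.

A charged lipid on mica would raise a further concern if the pipette head had been used. In ion-conductance imaging, the probe's standoff depends on surface charge and bias. Unlike surfaces can then give steps that are wrong by nanometres, even after opposite polarities are averaged. These images, however, came from a cantilever at low force, with no ion-current feedback. That is an appropriate way to measure height above the substrate, and the ordinary analysis applies.

1. Reopen the raw height files, so that the automatic flattening is discarded.
2. Remove the overall tilt with a plane fitted to bare mica.
3. Mask every patch and any debris, leaving a small margin around each.
4. Flatten line by line with a first-order fit to the unmasked mica. Leave out lines that contain too little mica to define a baseline.
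5. Confirm that the dark bands have gone. If they remain, widen the mask and repeat the fit.
6. Plot a height histogram of the mica and the flat patch interiors. Take the separation of the two peaks as the bilayer height.
7. Repeat for several areas, and report the mean and standard deviation with the imaging force and solution.

If the scatter persists, compare trace with retrace to check tracking, and check whether the deflection baseline drifted during the session. Drift can raise the actual force and compress the lipid, in which case the force should be reset and the area scanned again. Once the background is flat and the heights are repeatable, report them as measured. No bias reversal or standoff model is required.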